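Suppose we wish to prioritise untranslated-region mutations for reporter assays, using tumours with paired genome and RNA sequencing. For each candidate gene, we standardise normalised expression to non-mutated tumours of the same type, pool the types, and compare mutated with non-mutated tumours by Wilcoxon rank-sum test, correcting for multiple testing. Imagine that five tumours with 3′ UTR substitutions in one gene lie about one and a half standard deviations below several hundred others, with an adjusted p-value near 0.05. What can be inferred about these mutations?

I imagine the reporters showing nothing and work backwards. Standardising within tumour type would not reveal that the five tumours had lost a copy of the gene, and a single-copy loss could plausibly lower expression this much. However, most of the five would need such a loss while most comparators did not. Losses unrelated to mutation status are already part of the variation that the rank test allows for. Systematic confounding needs a link, such as a shared deletion-prone subtype, and nothing given suggests one. I consider it possible but less likely, and the paired genomes make it easy to check.

Could the substitutions make the RNA harder to map? One mismatch rarely prevents alignment and affects only a small share of a gene's reads, so I dismiss that as a cause of this shift.

The simplest route to failure is chance. An adjusted p-value near 0.05 from five tumours is modest evidence, and selecting the best hit tends to exaggerate its effect. It also says little about whether every one of the five substitutions is active.

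I would infer a suggestive association with lower expression, sufficient to prioritise these mutations for reporters, without yet establishing causation or driver status. Before cloning, I would check that the shift survives adjustment for local copy number and look for depletion of the mutant allele in RNA relative to DNA, allowing for purity. Then I would test each substitution against the wild-type 3′ UTR in a relevant cell line.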